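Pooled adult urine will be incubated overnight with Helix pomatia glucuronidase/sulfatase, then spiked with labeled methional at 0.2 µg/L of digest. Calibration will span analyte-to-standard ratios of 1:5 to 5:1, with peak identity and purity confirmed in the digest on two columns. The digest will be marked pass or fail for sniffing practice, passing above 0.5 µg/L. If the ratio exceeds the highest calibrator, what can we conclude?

Coelution could inflate the peak, but the purity checks cover that. More striking is a spike near the starting level in a sample that has since been treated. Mixtures can yield far more of a compound than its structure suggests, and urinary methional rises about elevenfold with this enzyme, for unknown reasons.

That spoils a result when an exact concentration is needed, and spikes must then follow measured release. Here only a minimum matters. Anything beyond 5:1 exceeds 1 µg/L, so the digest would pass however large the overshoot.

1. Spike at 0.2 µg/L as drafted.
2. Pass any digest whose ratio exceeds 2.5:1.
3. Record an over-range result as "above 1 µg/L", without rerunning it.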